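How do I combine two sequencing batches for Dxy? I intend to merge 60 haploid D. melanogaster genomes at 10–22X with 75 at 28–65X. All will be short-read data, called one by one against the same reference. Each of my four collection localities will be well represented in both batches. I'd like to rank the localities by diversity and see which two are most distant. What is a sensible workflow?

Let each pair of genomes use every site called in both, and do not reduce the merged set to sites shared by everyone. After quality-masking genomes individually, calculate distance as mismatches divided by that pair's called sites, monomorphic ones included.

Taking the intersection seems evenhanded, but sites with a missing call carry more than their share of polymorphism. In a large fly panel, the strict intersection loses most variation and leaves each genome closer to the reference than to any other fly. It also softens the dependence on depth, so your batches would appear reconciled while the estimates got worse.

You can see this by graphing within-locality distance and distance to the reference against coverage under both treatments. If you pool localities on one graph, use distance to a panel about equally related to all four, because ancestry can imitate a coverage effect.

Your shallow batch still needs handling, as low coverage understates distances. Set a minimum where the unfiltered graph levels out, graph the survivors again, and compare the leftover slope with the gaps between localities. Make your ranking from those deep genomes, without intersecting their sites.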